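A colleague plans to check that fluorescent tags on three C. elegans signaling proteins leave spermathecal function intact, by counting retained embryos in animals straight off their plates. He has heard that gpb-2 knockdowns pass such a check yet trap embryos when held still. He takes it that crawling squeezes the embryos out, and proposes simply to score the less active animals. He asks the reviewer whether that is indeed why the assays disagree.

A quick verdict of "fully functional" could certify a tag that impairs transit. The gpb-2 discrepancy is real: counts look normal, yet about half of transits fail under immobilization while controls succeed. Help from body wall contractions is a reasonable guess at the reason, though the mount might instead overtax an already weak spermatheca. Choosing sluggish animals gambles on the first account, whereas filming exposes the defect under either. He should film ovulations in all three strains beside identically immobilized untagged worms, and compare failure fractions before approving the tags.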